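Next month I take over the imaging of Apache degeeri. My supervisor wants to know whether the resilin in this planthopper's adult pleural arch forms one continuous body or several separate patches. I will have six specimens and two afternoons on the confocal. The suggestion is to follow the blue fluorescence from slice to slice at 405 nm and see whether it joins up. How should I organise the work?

Following the blue could give me a false connection. The arch's chitinous cuticle is itself blue at 405 nm, so two resilin patches joined by cuticle might look like one body. I need to trace Acridine Orange, which outlines resilin in adults of this species.

On the day before scanning, I will strip the muscle with hyaluronidase/trypsin (0.5 mg/ml, 37°C, five hours). Collagenase and proteinase K are out because they eat this resilin. I will take wide-field ultraviolet pictures, then put the arches into 0.01 mg/ml Acridine Orange in PBS with 1% Triton X-100 until morning, holding one back unstained.

Ethanol and methyl salicylate will clear them. My dye settings will be 488 nm in and 520–580 nm out, and my cuticle settings will be 405 nm in and 410–465 nm out. The unstained arch, mounted and scanned identically, will give me the background, and the pictures will confirm the outline.

I will call the resilin continuous only where staining clearly above background links it through the stack.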